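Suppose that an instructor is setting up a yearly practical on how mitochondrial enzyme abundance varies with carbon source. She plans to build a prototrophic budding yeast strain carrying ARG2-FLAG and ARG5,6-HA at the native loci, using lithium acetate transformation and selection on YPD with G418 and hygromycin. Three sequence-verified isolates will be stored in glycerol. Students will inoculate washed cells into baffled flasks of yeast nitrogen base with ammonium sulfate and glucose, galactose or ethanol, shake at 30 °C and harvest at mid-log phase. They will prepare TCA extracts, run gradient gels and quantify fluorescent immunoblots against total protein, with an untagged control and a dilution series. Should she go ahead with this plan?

Both tagged genes encode arginine biosynthetic enzymes, so the tags could affect growth as well as permit detection. Assuming they are C-terminal, they should leave the mitochondrial targeting sequences intact. However, Arg2 depends on association with the acetylglutamate kinase encoded by ARG5,6 for its activity and stability. A charged FLAG tag could disturb folding or that association, and the inserted cassettes could alter expression by replacing the native downstream sequences. Two individually mild defects might also combine.

YPD would conceal such damage because, besides supporting selection, it supplies arginine. A functionally impaired strain could form normal colonies, pass sequencing and enter the freezer. The students' medium contains no arginine, so the first sign might be slow or absent growth during the practical. A partial defect would be more misleading, since arginine limitation would induce the pathway being measured, potentially to different degrees on each carbon source. Three isolates would all share a defect caused by the design.

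Other concerns carry less weight. Ammonium sulfate weakens G418 selection, but selection occurs on YPD and integrated tags need no continued drug. The Arg5,6 precursor is cleaved into two enzymes, so HA will report the smaller reductase product, which is still a valid mitochondrial enzyme readout. TCA destroys activity, but only abundance is being measured, and rapid denaturation limits proteolysis. Washing removes carried-over nutrients, while the untagged control and dilution series address antibody background and linearity.

She should go ahead with one precaution: before adopting the stocks for teaching, compare the growth rates of the tagged isolates and their parent in the three class media, with and without arginine. An isolate is suitable if it grows like the parent without supplementation, whereas a defect rescued by arginine would call for redesigned tagging. Small tags are often tolerated, so failure is only a moderate risk, but it is very likely that the present checks would miss it.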